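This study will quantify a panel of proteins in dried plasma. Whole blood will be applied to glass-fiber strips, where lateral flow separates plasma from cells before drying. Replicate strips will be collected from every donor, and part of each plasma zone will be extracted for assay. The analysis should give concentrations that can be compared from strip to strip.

Each sample will be a single full-width piece of the plasma zone, spanning 5 to 20 mm past the red cells. Cutting closer would inflate concentrations, because the initial 5 mm can release nearly twice the protein per area found farther out, where the decline is gradual. Support for these distances is narrow, so serial 5 mm sections will verify them on our device.

Where all proteins shift together among replicates, responses will be multiplied by mean total protein across strips and divided by the individual strip's total. We will also report raw values, since scaling erases true total-protein differences between donors.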